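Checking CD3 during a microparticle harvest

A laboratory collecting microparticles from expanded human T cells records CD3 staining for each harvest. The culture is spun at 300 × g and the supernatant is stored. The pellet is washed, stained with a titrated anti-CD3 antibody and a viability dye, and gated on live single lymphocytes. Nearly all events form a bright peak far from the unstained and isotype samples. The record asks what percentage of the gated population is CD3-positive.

When microparticles themselves are stained, a shift above isotype can reflect antibody sticking without its target, and particles from antigen-negative cells are needed for comparison. The events here are intact, living lymphocytes from the low-speed pellet, with a well-established marker giving a clearly separated peak. Routine immunophenotyping is therefore appropriate.

Place the gate between the control distribution and the bright peak, divide the positive count by the live single lymphocyte count, and multiply by 100. Enter this as the CD3-positive percentage of the source cells. No additional particle preparation is needed.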